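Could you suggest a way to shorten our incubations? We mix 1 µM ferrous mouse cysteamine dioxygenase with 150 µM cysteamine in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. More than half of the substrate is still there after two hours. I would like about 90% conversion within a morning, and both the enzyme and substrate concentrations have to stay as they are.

Run the reaction in 55% glycerol. Your substrate is far below KM, so the rate depends on kcat/KM, which this much glycerol raises about sevenfold. It seems to favor productive binding of cysteamine to the iron through both sulfur and nitrogen.

Per milliliter, use 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate make up the remaining 222 µL. Adjust for any glycerol in your protein stock. Mix well, equilibrate with air at 25 °C, add enzyme and start with fresh cysteamine. Aerate gently throughout.

The half-life is 0.693/((kcat/KM)[E]), and 90% conversion takes about 3.3 half-lives. Budget roughly 75 minutes, against more than eight hours in your present buffer.

A small dose of glycerol will barely help, and sucrose, PEG-200 or BSA will slow things down. Support for the effect is limited, so first check 0, 40 and 55% alongside enzyme-free blanks, measuring hypotaurine against standards in matching glycerol.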